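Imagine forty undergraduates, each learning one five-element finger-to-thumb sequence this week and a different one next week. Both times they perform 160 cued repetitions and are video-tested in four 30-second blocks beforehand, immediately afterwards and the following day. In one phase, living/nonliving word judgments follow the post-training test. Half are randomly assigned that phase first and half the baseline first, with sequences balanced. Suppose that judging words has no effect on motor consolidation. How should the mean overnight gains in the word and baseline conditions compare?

We would expect the two conditions to show about the same mean overnight gain, measured from the immediate post-training test to the next day's test. Training and testing are identical, and the only added activity is assumed to leave consolidation untouched.

We might wonder whether the first week's experience carries into the second. Familiarity with the task could speed learning or leave less room for improvement, and the old sequence could interfere with the new one. However, twenty participants meet each condition first and twenty meet it second, with sequences balanced, so any general second-week effect enters both means equally. To bias the comparison, carryover would have to differ according to whether the first week included word judgments. Since those judgments do not alter consolidation, we have no good reason to expect such an asymmetry a week later.

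Our first expectation therefore holds. Gains may differ between weeks, but the mean overnight gains in the word and baseline conditions should be equal apart from sampling variation.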